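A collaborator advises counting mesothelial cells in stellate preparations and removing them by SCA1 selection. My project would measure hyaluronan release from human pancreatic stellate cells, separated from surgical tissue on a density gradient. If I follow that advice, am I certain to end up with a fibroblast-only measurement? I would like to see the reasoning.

No. SCA1 selection is workable in mice, but SCA1 has no direct human equivalent. The case for counting does carry over, as follows.

1. Mesothelium covers the pancreas, so digesting tissue with its surface attached can release mesothelial cells.
2. A gradient selects by density, regardless of identity. Unpassaged day-5 preparations from young female C57BL/6J mice contain mesothelium alongside fibroblasts. The content of human preparations is unsettled, so regard your purity as unknown.
3. Mesothelium generally lacks EPCAM and CD45. Subtracting cells positive for those markers therefore leaves fibroblasts plus any mesothelial cells.
4. The missing term needs its own marker: mesothelial fraction = marker-positive cells ÷ all nuclei. GPM6A serves this purpose in mice.
5. Those cells may float with stellate cells or expand from a small carry-over. Counting on the day of use covers both routes.

Fix a sister culture when you collect the medium. Stain for GPM6A and a human fibroblast marker, with human mesothelium as a control that should stain for GPM6A. Report hyaluronan as the whole culture's output, alongside both measured fractions.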